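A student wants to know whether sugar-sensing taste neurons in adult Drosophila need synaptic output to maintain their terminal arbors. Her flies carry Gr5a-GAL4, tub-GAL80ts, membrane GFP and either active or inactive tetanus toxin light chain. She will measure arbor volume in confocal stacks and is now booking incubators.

**Why not warm newly emerged flies to 30°C for ten days?**

The toxin can injure axons, especially in young flies and at high expression. Injury could resemble a silencing effect, and inactive toxin produces neither.

**What should she book instead?**

She needs 17°C through about eight days of adulthood, then 27.5°C for roughly four days. Temperature sets the dose, which she should minimize.

**Will that suit taste neurons?**

The values come from one olfactory class, so she must check, scoring axons blind for beading, fragmentation and loss and confirming that transmission is blocked.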